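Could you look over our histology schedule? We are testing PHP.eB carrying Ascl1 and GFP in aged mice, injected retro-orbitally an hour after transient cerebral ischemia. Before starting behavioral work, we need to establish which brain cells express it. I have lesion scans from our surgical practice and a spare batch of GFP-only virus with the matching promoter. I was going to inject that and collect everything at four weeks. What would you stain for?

Change the injection before choosing antibodies: your main group must receive Ascl1-GFP after ischemia, exactly as in the behavioral work. Both stroke and cargo can affect the endothelium this capsid crosses. GFP alone may fill infarct vessels while a transcription factor vector appears mostly in neurons. I cannot tell you whether Ascl1 does that, as the evidence is too narrow, but this plan will show you.

First, use the spare virus for two comparison groups, one ischemic and one healthy. Add independent lineage tracing, since Ascl1 may alter cell identity.

Second, add collections near days 3 and 7. By four weeks, passing expression in vessels or astrocytes may be gone.

Third, pair GFP and Ascl1 staining with NeuN, CD31, GFAP, Iba1 and Olig2. Include the capsid receptor Ly6A, though a change in it would not prove a mechanism.

Fourth, report cells per area and percentages for the core, border and opposite hemisphere, because treatment could change lesion size.

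Finally, assay seemingly unlabeled populations for vector genomes and vector-derived Ascl1 RNA.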